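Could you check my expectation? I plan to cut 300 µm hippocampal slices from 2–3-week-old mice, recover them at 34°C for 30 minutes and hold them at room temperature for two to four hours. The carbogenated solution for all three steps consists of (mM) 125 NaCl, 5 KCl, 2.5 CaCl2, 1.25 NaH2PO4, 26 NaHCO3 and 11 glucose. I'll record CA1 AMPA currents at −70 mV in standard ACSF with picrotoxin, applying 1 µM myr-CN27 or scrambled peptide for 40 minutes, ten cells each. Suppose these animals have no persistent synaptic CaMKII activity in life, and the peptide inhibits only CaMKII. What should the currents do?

Consider what a CA1 synapse goes through before you record. Cutting depolarises cells and releases glutamate. Ordinarily that is brief, and magnesium limits the resulting NMDA receptor current. Your solution, however, lists no magnesium. As the tissue's own magnesium washes out, the block is lost, while 5 mM potassium raises excitability and 2.5 mM calcium supports release and influx.

The synapse then spends 30 minutes warm and several more hours under conditions that favour spontaneous bursting, especially with CA3 attached. Repeated NMDA receptor calcium entry is likely to autophosphorylate CaMKII, recruit it to GluN2B and potentiate transmission. Some cells may instead be depressed or injured, but you will tend to patch the healthy survivors. Returning to standard ACSF stops further induction without undoing established potentiation, and the scrambled control cannot reveal when that potentiation arose.

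So although your premise would predict flat currents, I expect them to decline gradually with myr-CN27 and stay roughly stable with scrambled peptide. The size is hard to predict, but it would reflect CaMKII activity created in the slice. Add about 1–2 mM magnesium for recovery and holding, lower potassium to 2.5 mM, and cut in high magnesium and low calcium, ideally with APV until recording. Under your assumptions, both groups should then stay flat.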